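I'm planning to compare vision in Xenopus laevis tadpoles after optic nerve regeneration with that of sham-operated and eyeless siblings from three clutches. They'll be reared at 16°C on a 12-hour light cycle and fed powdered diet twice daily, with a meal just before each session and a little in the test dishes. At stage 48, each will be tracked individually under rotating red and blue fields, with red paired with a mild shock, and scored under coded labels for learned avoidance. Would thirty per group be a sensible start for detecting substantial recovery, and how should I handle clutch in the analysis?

Thirty per group gives you about 80% power to detect a difference of roughly three quarters of a standard deviation, or around 35 to 40 percentage points in the proportion of learners. That suits substantial recovery over eyeless siblings, provided the shams learn well. It is less able to distinguish nearly complete from complete recovery, so a nonsignificant difference from shams would not establish equivalence.

The most damaging risk would be poor learning even in sighted animals. Hungry tadpoles could forage instead of attending to the task, but your meal beforehand and food in the dishes make that unlikely. Rearing at 16°C slows development, but you are testing by stage, and the shams will show whether the assay works under those conditions. Light sensing outside the eyes, or simple escape from shock, could resemble visual avoidance, but the eyeless group shares both. Rotating the fields prevents success by remembering a safe location, while individual tracking and coded labels deal with following and scorer bias.

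Clutches may well differ in learning, though comparing siblings keeps that from masquerading as a treatment effect. Three clutches are too few to estimate a random-effect variance reliably, and your conclusions will say little about how much recovery varies across families.

Go ahead with thirty scored animals per group, about ten from each clutch. Use one avoidance score per tadpole, with treatment as the effect of interest and clutch as a fixed blocking factor. Make regenerated versus eyeless your primary contrast, and report regenerated versus sham with its confidence interval to show how complete the recovery is.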